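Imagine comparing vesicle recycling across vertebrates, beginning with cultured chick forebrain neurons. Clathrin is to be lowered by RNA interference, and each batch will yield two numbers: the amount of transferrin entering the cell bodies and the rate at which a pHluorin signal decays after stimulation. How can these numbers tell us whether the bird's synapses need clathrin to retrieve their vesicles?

Let c be the fraction of somatic clathrin remaining. Write uptake as T(c) and retrieval rate as R(c), each relative to control. One knockdown samples both functions at a single c. Independence requires R to stay near 1 as c approaches zero, but a low T shows only that c is too small for transferrin uptake. Nothing forces the two curves to fall together.

Indeed, in mouse hippocampal cultures at room temperature, T is low and R is near 1 when c is about 0.25, while both are low when c is about 0.1. Whether chick neurons follow suit is unknown, and laboratories do not all agree even about the mammalian result.

It follows that you must measure c and trace both curves yourself, down to about 0.1. Include bouton staining, since terminals may lag behind somata, and obtain R from peak-normalized traces. If the curves drop together, transferrin is a usable proxy. If R stays high, state only the loss it withstands. If R drops late and wild-type heavy chain restores it, conclude that retrieval depends on clathrin.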